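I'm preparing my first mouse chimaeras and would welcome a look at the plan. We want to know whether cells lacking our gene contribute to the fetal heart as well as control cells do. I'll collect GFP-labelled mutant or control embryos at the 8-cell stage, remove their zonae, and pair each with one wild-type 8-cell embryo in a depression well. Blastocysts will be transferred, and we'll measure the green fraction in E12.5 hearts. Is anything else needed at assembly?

The standard method is to push the partners together without regard to which sides meet, and its weakness appears when one partner is an intact E4.5 inner cell mass. That tissue already has an endoderm face. If it points away from a single 8-cell host, it remains outside, and the abnormal blastocyst can implant but fails before birth.

Both of your partners are 8-cell embryos. Neither has formed primitive endoderm, so there is no such face to point the wrong way, and the standard method is right for you.

Remove the zonae with a brief exposure to acid Tyrode's solution and wash the embryos well. Put one labelled embryo and one wild-type embryo in each well, confirm that they touch, and move the dish carefully to the incubator. The next day, check that each pair has merged into a single embryo. Transfer well-formed blastocysts to pseudopregnant recipients, handling mutant and control groups alike, and compare their green fractions at E12.5.

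Pair the embryos whichever way they settle, and run the experiment as written.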